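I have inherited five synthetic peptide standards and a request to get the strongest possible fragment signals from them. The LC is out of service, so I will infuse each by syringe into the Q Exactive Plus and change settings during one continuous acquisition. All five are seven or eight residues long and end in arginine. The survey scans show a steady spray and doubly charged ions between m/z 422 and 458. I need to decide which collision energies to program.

Infusing changes the delivery, but the same ions enter the same collision cell. I should therefore expect the best direct CE around 10-12. Converting the usual NCE 27 would put me near 21, roughly double that, where I would probably be breaking up the fragments I want. I will record the first block of scans at 10, the lowest available value, and climb by 2 until averaged fragment intensity clearly drops. I should not wait for a bell-shaped curve. If the first block wins, I will keep 10 and note that the optimum may lie below it.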